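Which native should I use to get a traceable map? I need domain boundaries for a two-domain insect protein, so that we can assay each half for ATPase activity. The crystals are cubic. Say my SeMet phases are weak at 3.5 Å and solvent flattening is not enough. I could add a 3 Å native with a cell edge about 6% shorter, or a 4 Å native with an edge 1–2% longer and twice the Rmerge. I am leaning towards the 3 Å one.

A native that diffracts better is not necessarily a better partner for cross-crystal averaging. With at least one cubic two-domain protein, a 4 Å crystal 1–2% longer in edge turns a weak SeMet map into one where a domain can be identified. A 3 Å crystal around 6% shorter reportedly gives maps nobody can read. A hinge twist or a bad starting operator might be responsible, but neither has been demonstrated.

So begin with your 4 Å set, despite its Rmerge. Look at its multiplicity and outer-shell I/σ, because the evidence only covers a partner that is strong on both. Make sure its amplitudes really differ from the SeMet set as well. If the two are isomorphous, you gain very little.

Next, make one rough mask, take an assumed operator between the cells, and average. As yours is a different protein, I would run the identical job with the 3 Å set and with no partner, then see which map is best connected. Should neither native beat the solo run, go back over indexing, hand, mask and starting phases before you blame moving domains. Should either beat it, keep the better map.

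Assuming the close cell wins, assign your domains, and do not be alarmed if one fits badly. Cut out the averaged density for each and run molecular replacement on the 3 Å data with the two as separate search models. Coordinates would do for a well-modelled domain, but density can find a poorly modelled one that rough coordinates miss, though only marginally.

If that top hit has Z around 6, see whether its rotation and translation put it close to the confident solution. If so, try it and combine the phases. Start building only when both domains are interpretable, then finish the model at 3 Å and design your constructs from it.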